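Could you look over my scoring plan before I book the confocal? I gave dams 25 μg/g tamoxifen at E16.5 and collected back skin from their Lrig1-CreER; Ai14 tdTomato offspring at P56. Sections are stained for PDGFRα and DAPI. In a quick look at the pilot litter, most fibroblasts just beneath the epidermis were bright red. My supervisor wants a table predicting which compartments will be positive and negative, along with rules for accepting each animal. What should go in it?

The entry to get right is reticular dermis: list it as containing labelled fibroblasts. The standard division into upper Lrig1+ and lower Dlk1+ lineages suggests using it as a negative control, but that would make you discard well-induced mice. Sparse induction marks mainly arrector pili and dermal papilla. Your pilot suggests efficient induction, which reaches further.

| Compartment | Prediction |
|---|---|
| Papillary dermis | Positive |
| Dermal papilla and arrector pili | Positive |
| Dermal sheath | Abundant labelled cells |
| Reticular dermis | Labelled fibroblasts present |
| Adipocyte layer | Largely negative, with occasional labelled Sca1+ cells |

First, confirm your impression of efficiency by counting the pilot. Then image the full skin thickness and outline compartments with the red channel hidden. Give the sheath its own outline so that it cannot inflate counts between follicles, and tally mature adipocytes separately from stromal cells.

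For every mouse and fibroblast compartment, report the number of cells positive for both tdTomato and PDGFRα divided by the total positive for PDGFRα.

Accept animals on induction efficiency, section quality and matched hair cycle stage. Stage matters because current Lrig1 expression rises from scarce in telogen to nearly half of fibroblasts in anagen. Do not fail a mouse for reticular label. Your test for leakiness is skin of the same genotype that never saw tamoxifen.

Add Sca1 to characterise the deep cells. At P56, Dlk1 protein is gone and CD26 stains most reticular fibroblasts, so neither behaves as it does in newborns.

If you need to distinguish the lineages, induce a Dlk1-CreER cohort at E16.5 and check that its label stays low in adult telogen skin. Any later treatment will need identically induced vehicle controls.

Leave the expected reticular percentage blank until you have measured it. The supporting evidence is modest, and neither the dose dependence nor the cause of the deep label is settled.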